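Read hastily, a whole-cell assay says that the regulator DLC1 does nothing to the signalling protein Rho in vessel-lining cells. In fact it can block Rho activation at the bottom membrane, as imaging that surface alone reveals. Active Rho elsewhere swamps the difference. Any total can bury a strong change restricted to one of its parts.

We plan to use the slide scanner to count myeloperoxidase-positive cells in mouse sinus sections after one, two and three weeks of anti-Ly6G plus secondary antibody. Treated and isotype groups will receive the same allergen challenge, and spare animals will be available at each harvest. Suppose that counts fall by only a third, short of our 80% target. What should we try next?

The scanner's tally, like the whole-cell assay, merges pools that may respond differently. Persistent cells could hide the near-elimination of a subset, leading us to discard a useful cohort. Our pools are defined by a marker, though, so looking at a smaller region would not necessarily separate them.

In nasal tissue, weeks of this regimen can deplete Siglec-F+ neutrophils more steadily than Siglec-F− ones. Other labs' experience is mixed, and our sinus sections may differ. Check by flow cytometry before changing the dose.

1. Dissociate sinus tissue from spare treated and control mice at each harvest.
2. Stain surface markers, including Siglec-F, then fix, permeabilise and stain Ly6G.
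3. Divide live CD11b+ Ly6G+ cells by Siglec-F, using a fluorescence-minus-one control. Keep Siglec-F and CD11c out of the dump channel.
4. Report absolute counts for both subsets at every timepoint, and apply the 80% target to each separately.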